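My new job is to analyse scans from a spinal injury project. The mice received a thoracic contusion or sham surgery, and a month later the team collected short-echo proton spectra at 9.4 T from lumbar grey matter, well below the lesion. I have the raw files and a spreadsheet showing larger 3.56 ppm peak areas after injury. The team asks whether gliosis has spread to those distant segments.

A peak like this forms when glycine's singlet and a myo-inositol multiplet, only about 15 Hz apart, merge under the cord's broad lines. Lumbar grey matter uses glycine heavily for inhibition, and glycine appears to contribute the greater share. The spreadsheet therefore gives me a sum that I cannot treat as a glial marker.

I need to return to the raw files with both molecules in a basis matched to our sequence. I will fit as far as 4.2 ppm and attribute an increase to myo-inositol only if its other resonances follow. Dropping glycine afterwards should leave a poorer fit around 3.45–3.65 ppm.

My cutoff will be a Cramér-Rao bound of about 15%, with passing animals counted in each group. Myo-inositol could well be the casualty, in which case I cannot say whether it changed. I must also check creatine against water before using ratios.

Glycine is my leading candidate, but the evidence for a rise comes from autoimmune inflammation and may not transfer to trauma. I will request a few 30 ms echo scans, where glycine should persist, and astrocyte and microglial stains to answer the gliosis question.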